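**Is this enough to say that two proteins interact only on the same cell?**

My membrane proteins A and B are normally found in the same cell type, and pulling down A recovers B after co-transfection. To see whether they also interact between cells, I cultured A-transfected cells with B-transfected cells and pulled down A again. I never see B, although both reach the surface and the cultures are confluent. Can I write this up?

**Best answer**

Not yet. You have tested whether A alone can capture B from a neighbour. It might take A and B together in one membrane to do that, in which case your experiment would fail every time. Nobody knows how often this happens, and the support is sparse, but you can test it directly.

Make two versions of B with different cytoplasmic tags, B1 and B2. Then compare these co-cultures:

1. Mix A cells with B2 cells.
2. Mix cells expressing both A and B1 with B2 cells.

Pull down A and blot specifically for B2. Because you never transfect B2 into A cells, it must have come from the other population. B1 cannot tell you that.

Divide B2 by recovered A. The value must exceed what you get from mix 2 with empty-vector neighbours, and from its populations lysed separately and then pooled. Leaving out A should give no band.

If only mix 2 is positive, the association between cells depends on B being alongside A, though B1 might merely bridge to B2. If both are negative, say that you did not detect it.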